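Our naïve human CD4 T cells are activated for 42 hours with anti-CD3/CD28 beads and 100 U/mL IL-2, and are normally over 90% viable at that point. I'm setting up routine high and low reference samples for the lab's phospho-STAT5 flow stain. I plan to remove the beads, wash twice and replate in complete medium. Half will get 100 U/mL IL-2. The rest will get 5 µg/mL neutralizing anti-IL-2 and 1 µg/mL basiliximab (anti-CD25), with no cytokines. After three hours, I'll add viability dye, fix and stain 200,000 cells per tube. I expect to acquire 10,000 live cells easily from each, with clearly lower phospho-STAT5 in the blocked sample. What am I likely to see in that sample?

The plan depends on the blocked cells losing phospho-STAT5 well before they lose viability. If they do, the tube will contain plenty of live, dim cells. The likeliest misleading alternative is a sample that looks dim because IL-2 deprivation is killing it.

The timing separates these possibilities. Once receptor signalling stops, STAT5 is dephosphorylated over tens of minutes, whereas death from cytokine withdrawal requires shifts in survival proteins and generally develops over many hours to days. These cells normally start above 90% viability and have just received CD28 costimulation, which supports survival. Basiliximab acts chiefly by blocking IL-2 binding, so rapid killing is not expected, and the dye will exclude cells damaged during handling.

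Yield also has a wide margin. Acquiring 10,000 live cells takes only 5% of the 200,000 stained. Even losing half during processing, with viability down to 70%, would leave 70,000.

The stronger concern is continued signalling, because activated cells make their own IL-2 and express abundant CD25. However, removing the beads reduces the stimulus, and two washes remove most of the added cytokine. The neutralizing antibody is about 33 nM, a large excess over the subnanomolar IL-2 expected after washing. Basiliximab is about 7 nM, whereas even a million cells per mL bearing 100,000 receptors each would present only about 0.17 nM CD25. Three hours should also allow the signal from previously bound IL-2 to decay. Other cytokines might leave some background, but are unlikely to rival 100 U/mL IL-2.

The high sample, meanwhile, keeps both its high-affinity receptors and an ample supply of ligand. Feedback may hold it below an acute stimulation peak, but should not erase the contrast.

You are likely to see a mostly viable blocked sample that readily supplies 10,000 live events, with clearly lower phospho-STAT5, though perhaps above the level of resting cells. Proceed with the reference samples as planned.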